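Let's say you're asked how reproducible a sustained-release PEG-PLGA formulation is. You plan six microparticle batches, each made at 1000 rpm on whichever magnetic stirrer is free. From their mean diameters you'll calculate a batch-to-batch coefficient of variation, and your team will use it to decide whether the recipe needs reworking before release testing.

You could end up reworking a perfectly good recipe. Change the stirrer, keep the rpm, and mean diameter can move by a third or so. Your calculation would count that as formulation variability. Now, that figure rests on just one pair of models, and the explanations are still guesses. So if you need two stirrers, make three reference batches on each, and pool only when the gap and the batch scatter sit well inside your tolerance. Otherwise, make all six with one stirrer, bar, vessel and needle, and report reproducibility for that setup.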